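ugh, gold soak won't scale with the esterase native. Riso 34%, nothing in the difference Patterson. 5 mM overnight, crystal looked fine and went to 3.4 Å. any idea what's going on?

Most likely the soak has made the crystal non-isomorphous. A useful derivative usually gives an Riso of about 15 to 25%, and 5 mM overnight is harsh enough to shift the packing while leaving diffraction intact. The resulting differences would swamp any gold peaks in the Patterson.

First rule out an indexing mismatch, which takes minutes. Run Pointless with the native as reference, particularly if you have a trigonal, tetragonal or hexagonal cell, or two similar axes. If Riso drops after reindexing, that was it. Otherwise compare the cells and look at Riso by resolution. Axis changes above roughly 0.5 to 1%, with Riso climbing steeply at higher resolution, point to non-isomorphism, though molecules can also rotate within an unchanged cell. If only the lowest shells or the ice ring shells are bad, check for overloads, beamstop shadow and ice.

Don't discard the data yet. Reprocess with Friedel mates separate and calculate an anomalous Patterson, which needs no native. If there are peaks or a convincing anomalous correlation at low resolution, try SHELXD at 4.5 to 5 Å and pursue SAD. Also try the isomorphous Patterson using only 15 to 6 Å data, where non-isomorphism hurts less. A weak anomalous signal won't exclude binding if the wavelength or multiplicity was unfavourable.

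Next time, try 0.1, 0.5 and 1 mM for one to two hours, plus 5 to 10 mM for ten minutes, and back-soak briefly in gold-free cryoprotectant. Freeze a mock-soaked native from the same drop, since the buffer or cooling could be responsible. Comparing two natives will show whether your crystals vary this much anyway. Collect just above the gold LIII edge, around 1.03 Å, with high multiplicity, so that SAD remains an option.

If gold keeps changing the cell, move to a platinum or mercury compound, a quick iodide soak, or SeMet. With an esterase, molecular replacement using a predicted model may well solve the native outright, and its phases could then locate any gold.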